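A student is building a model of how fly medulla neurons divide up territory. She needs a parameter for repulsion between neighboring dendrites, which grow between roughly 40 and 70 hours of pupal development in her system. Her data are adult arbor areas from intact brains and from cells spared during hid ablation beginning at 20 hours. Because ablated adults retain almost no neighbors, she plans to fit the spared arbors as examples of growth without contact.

**1. How could her repulsion estimate go wrong?**

It could be too small. Killing and clearing neurons can take days, so around half their membrane signal might remain at 70 hours. Arbors restrained by that material would make repulsion appear weak. This fraction is only a rough guide from one cell type, so she must measure it.

**2. What should she measure before fitting?**

She should coexpress membrane GFP and image ablated and control brains at 40, 55 and 70 hours and in adults, adding a driver active by about 4 hours. In matched regions and depths, each brain gives R = mean GFP / mean neuropil counterstain. At each stage, loss is 1 − mean R(ablated) / mean R(control).

**3. Which arbors belong in the fit?**

She should use those from the driver leaving least material during growth while preserving layers and input targeting, however similar the adults look. Larger arbors with earlier removal would suggest masking in her original data. She can assume negligible neighbor contact only for hours when neighbors were largely cleared.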